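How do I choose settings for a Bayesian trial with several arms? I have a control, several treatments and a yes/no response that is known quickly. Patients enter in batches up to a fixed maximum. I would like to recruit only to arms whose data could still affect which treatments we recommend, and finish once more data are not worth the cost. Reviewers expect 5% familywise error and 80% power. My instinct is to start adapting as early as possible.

The size of the first stage is the setting to get right. Early dropping can lift familywise error above target even when the total and final rule never change. The likely reason, still untested, is that an arm dropped after a lucky start remains selectable and its estimate is never corrected.

To build the rule, give each arm a Beta(1 + responses, 1 + failures) posterior. A decision names the set of treatments beating control by your margin. Let P be the highest posterior probability that any decision is correct. For each permitted set of continuing arms, average the updated P over the next batch's beta-binomial predictions and subtract the current P. Continue with the set giving the largest gain. Stop if that gain is at most C/Q, the stage cost divided by the loss from a wrong decision.

Then calibrate in order:

1. Simulate a single-stage trial at maximum size. It needs adequate power and spare type I error. Otherwise, revise the size or margin.
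2. Turn on dropping with the total fixed. Under the null, enlarge the first stage one batch at a time until familywise error is at most 5%. This could take a third or so of your patients, but the fraction depends on the design.
3. Check power under the alternative, saving each stage's gain and best decision in both scenarios.
4. Replay those runs over a grid of C/Q and take the largest value meeting both targets.
5. Validate on fresh runs. With 5,000, the standard error near 5% is about 0.3 percentage points.

Simulate keeping every arm as well. Dropping can save patients when one arm is far worse, but can cost patients otherwise.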